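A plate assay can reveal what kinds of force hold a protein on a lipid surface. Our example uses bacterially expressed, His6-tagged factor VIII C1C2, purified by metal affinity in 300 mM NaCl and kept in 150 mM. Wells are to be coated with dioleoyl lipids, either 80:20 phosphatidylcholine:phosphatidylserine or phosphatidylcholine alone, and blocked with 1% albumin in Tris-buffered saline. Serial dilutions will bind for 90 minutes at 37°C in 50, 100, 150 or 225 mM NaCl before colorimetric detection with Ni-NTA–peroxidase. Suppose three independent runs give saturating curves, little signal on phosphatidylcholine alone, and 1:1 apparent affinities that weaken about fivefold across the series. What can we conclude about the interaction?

C1C2 binds these surfaces in a phosphatidylserine-dependent way, and electrostatic attraction contributes to the binding.

The low signal on phosphatidylcholine alone shows that the protein is not simply sticking to plastic, albumin or any lipid. Phosphatidylserine carries a net negative charge, and added salt screens its attraction to basic residues, so weaker binding is the expected result. A fivefold change corresponds to roughly 1 kcal/mol at 37°C.

Could 225 mM NaCl instead weaken binding by making the protein oligomerize? That would require substantial self-association of dilute protein at a salt concentration far below those usual for salting out. This protein was also purified in 300 mM NaCl, where it would have been more concentrated. Nothing here points to oligomers, and screening readily explains a trend across the series.

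Binding still saturates at 225 mM, which is compatible with additional contributions from hydrophobic contacts and specific headgroup recognition, although the salt series does not measure these. The affinities are apparent values from a washed plate, so their relative change is the useful result.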